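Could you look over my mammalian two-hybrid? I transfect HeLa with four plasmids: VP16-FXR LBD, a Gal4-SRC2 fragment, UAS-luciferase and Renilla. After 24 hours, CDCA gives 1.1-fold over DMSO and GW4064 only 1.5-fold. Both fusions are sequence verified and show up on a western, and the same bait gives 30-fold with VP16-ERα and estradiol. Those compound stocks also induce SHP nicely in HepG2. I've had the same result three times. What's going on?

My best bet is too little RXR. Although Gal4 supplies the DNA binding, FXR can need added RXR to recruit coactivators in HeLa, even with a potent agonist. The likely reason is that dimerisation and coactivator binding are coupled, and endogenous RXR can't keep up with your overexpressed fusion. ERα homodimerises, so that control wouldn't reveal the shortage.

Repeat with and without an RXRα plasmid carrying neither Gal4 nor VP16, titrating from 1:1 with FXR and keeping total DNA constant. Use DMSO, CDCA and 1 µM GW4064 in charcoal-stripped serum for each mix, and include bait plus empty VP16 with RXR. Keep the lowest RXR dose that gives a clear response.

If your DMSO wells are already far above that empty control, high basal binding is hiding the response. Serum bile acids can contribute, so lower the serum and titrate the FXR plasmid down.

If the signal stays low with RXR, your SRC2 fragment may suit ERα better. Check that it covers all three LXXLL motifs, then try SRC1, or swap to Gal4-FXR with VP16-SRC2.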